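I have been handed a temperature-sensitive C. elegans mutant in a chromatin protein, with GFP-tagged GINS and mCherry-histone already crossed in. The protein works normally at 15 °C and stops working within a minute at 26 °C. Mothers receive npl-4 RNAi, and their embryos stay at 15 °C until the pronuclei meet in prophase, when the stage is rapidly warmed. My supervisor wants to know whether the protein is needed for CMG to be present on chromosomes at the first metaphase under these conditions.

The natural first move is to measure GINS on mitotic chromosomes and compare mutant with wild type. Is there any reason to distrust that here?

That assay misleads when a protein is missing during replication initiation and an empty metaphase plate is read as failed assembly. Failed activation can leave the same empty plate. Separating them would mean filming just after meiosis II, to see whether GINS is absent from or persists on the chromosomes that remain condensed.

But these embryos stay cold until prophase. S phase is over before the protein is switched off, so the helicases have already been assembled and activated. Neither step can explain a loss that follows warming. The mitotic assay answers my question, and I will use it as planned.

1. I will give mutant and wild-type reporter worms the same npl-4 RNAi at 15 °C, and check that wild-type embryos retain GINS in mitosis. Weak RNAi would let ordinary unloading mimic a phenotype.
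2. I will take a stack of each embryo just before warming, to record its starting signal on the prophase chromosomes.
3. I will warm both genotypes identically and film through anaphase with fixed exposure settings. Some embryos of each genotype will stay cold throughout.
4. I will outline chromosomes in the histone channel, measure GINS within that outline, and subtract the nearby background.
5. I will compare the change from prophase to metaphase across the four groups, treating each embryo as one observation and repeating on separate days. The warmed wild type will account for bleaching and the effect of heat on fluorescence.

If only warmed mutants lose the signal, I will report that the protein is needed to keep CMG on mitotic chromosomes when unloading is blocked. If the signal stays, I will report no detectable requirement during that interval.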